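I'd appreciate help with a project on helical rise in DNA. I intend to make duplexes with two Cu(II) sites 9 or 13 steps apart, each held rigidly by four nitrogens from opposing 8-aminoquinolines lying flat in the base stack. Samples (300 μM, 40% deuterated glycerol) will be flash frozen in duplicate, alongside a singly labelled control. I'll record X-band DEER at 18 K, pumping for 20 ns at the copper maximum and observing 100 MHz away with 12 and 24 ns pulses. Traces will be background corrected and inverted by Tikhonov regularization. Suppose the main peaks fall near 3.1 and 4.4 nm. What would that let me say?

My first thought is that standard DEER inversion was developed for flexible nitroxides, and assumes that the excited pairs sample all orientations and have g near 2. These copper sites differ on both counts. Their planes are stacked, so both unique g axes lie roughly along the helix, and therefore along the copper–copper vector. The pulses excite only part of a very broad spectrum, so orientation selection is plausible, and neither duplicates nor the singly labelled control would reveal it.

I need to ask which orientations get selected, though. The copper maximum is dominated by molecules with the field near the ligand plane, perpendicular to the interspin vector. An observer 100 MHz away, only about 3.6 mT, still samples that region, with hyperfine structure mixing in other orientations. This favours the perpendicular dipolar frequency, which is the very feature that sets the main peak in ordinary inversion. I'd therefore expect distorted widths or small satellites more than displaced main peaks. If the parallel frequency dominated instead, the true distances would be about 26% longer, at 3.9 and 5.5 nm. That would require an implausible rise of about 0.43 nm as well as the opposite selection.

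The g value is a smaller matter. Using 2.00 where the effective value is roughly 2.05–2.10 underestimates distances by about 2–3%, or around 0.1 nm. I'd correct that if the software hasn't, but it wouldn't change the helical form.

So I'd say the peaks support a B-like rise of about 0.33–0.34 nm per step in these frozen, labelled duplexes. The individual ratios are 0.344 and 0.338 nm, and the difference, 1.3 nm over four steps, gives about 0.33 nm while cancelling any common label offset. That slope is uncertain by roughly a few hundredths of a nanometre. I wouldn't interpret peak widths as DNA flexibility without measurements at additional fields or an orientation-aware fit.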